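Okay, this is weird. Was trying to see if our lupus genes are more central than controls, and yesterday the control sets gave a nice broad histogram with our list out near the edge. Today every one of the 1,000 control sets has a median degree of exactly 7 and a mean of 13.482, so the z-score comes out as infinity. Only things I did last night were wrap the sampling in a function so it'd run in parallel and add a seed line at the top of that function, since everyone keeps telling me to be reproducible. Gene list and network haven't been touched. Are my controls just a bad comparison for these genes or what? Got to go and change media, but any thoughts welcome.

It's almost certainly the seed line. Each call resets the generator and draws the same genes, so the standard deviation is zero and z is infinite. It says nothing against your choice of controls.

1. Compare the genes in two control sets. They should turn out identical.
2. Move the seed outside the function and use parallel-safe streams. In R, use `future_lapply(..., future.seed = 123)` from future.apply. In Python, give each replicate its own generator from NumPy's `SeedSequence(123).spawn(1000)`.
3. Try ten draws twice. Sets should differ within a run but match between runs.

If that's fiddly, seed once, draw all 1,000 sets serially and parallelise only the scoring. Yesterday's broad histogram should return. Report an empirical p-value too, since degree-based nulls are often skewed.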